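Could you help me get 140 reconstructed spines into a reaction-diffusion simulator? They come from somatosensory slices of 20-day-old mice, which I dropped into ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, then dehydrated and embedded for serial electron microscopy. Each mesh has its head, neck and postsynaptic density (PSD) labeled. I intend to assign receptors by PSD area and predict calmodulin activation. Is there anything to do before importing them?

Yes, resize the heads while holding PSD area constant. Heads prepared your way may have lost nearly half their volume even though their PSDs are intact, which would exaggerate calcium concentrations. Inflating whole meshes would add about 50% too many receptors. Here is my plan.

1. For now, multiply head diameters by 1.22, which raises membrane areas 1.49-fold and volumes 1.81-fold. Redraw each PSD at its original area, and exclude necks from this scaling.
2. Test those values, since support for them is limited and varies between labs. Split fresh slices from the same mice between your protocol and high-pressure freezing with freeze-substitution, matching layer, resin and orientation.
3. Trace roughly 300 random head profiles and their PSDs in each set.
4. Fit the multiplier k that minimizes χ² between scaled fixed and frozen head areas, and substitute √k for 1.22. Assess PSD lengths independently.
5. Make sure the fit holds for small and large heads and across mice.
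6. Simulate original and adjusted meshes to learn whether calmodulin activation depends on the correction.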